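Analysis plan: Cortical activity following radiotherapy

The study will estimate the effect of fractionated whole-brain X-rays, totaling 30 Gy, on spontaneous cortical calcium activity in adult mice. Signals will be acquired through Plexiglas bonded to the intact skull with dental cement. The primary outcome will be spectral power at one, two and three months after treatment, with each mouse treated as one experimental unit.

Conventional change-from-baseline analysis requires implanting before treatment, which risks confusing optical and neural changes. Irradiation can reduce an existing window's quality, on evidence that goes no further than anecdote, and subtracting unexposed shams would not remove this bias.

Baseline comparisons will therefore be adopted only if a preliminary check shows that irradiated and sham windows both remain clear throughout follow-up. Otherwise, we will implant after treatment, verify similar clarity, reflectance and vessel sharpness, and compare randomized radiation and sham cohorts at the same animal and window ages.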